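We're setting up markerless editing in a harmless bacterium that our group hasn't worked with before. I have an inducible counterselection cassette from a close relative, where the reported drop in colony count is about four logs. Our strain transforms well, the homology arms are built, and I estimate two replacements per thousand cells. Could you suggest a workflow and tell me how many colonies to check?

Measure selection in your own strain before choosing a number. Expecting a modest decline from the reported value can leave you wrong by three to four logs. For instance, xylose-inducible fst-sm works in Streptococcus gordonii with XylR(A7T) and essentially fails with XylR(A7S), although that one residue makes no apparent difference in a close relative. The evidence covers only a few oral streptococci, so it cannot pick your variant.

1. Establish exactly what you have. Sequence the repressor, promoter, ribosome binding site, and toxin gene, because compensatory mutations can arise during construction. Reported figures apply only to the matching allele and host.

2. Obtain several variants to compare in parallel. This is your best protection against complete failure. For S. gordonii or S. sanguinis, start with fst-sm and XylR(A7T).

3. Look for a matching antitoxin in your host, including on its plasmids.

4. Insert each variant at the intended locus, and plate dilutions of several clones with and without inducer. Divide uninduced CFU/mL by induced CFU/mL to get R. Aim for at least 1,000 with normal uninduced growth, since leaky toxicity enriches suppressors.

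5. If R is close to one, switch variants. Also try a second locus, because a cassette can work at one site and fail at another.

6. Estimate the correct fraction as p = f/(f + 1/R), where f is the replacement frequency. Check ln(0.05)/ln(1 − p) colonies for a 95% chance of a hit. With your f of 0.002, you need three when R is 1,000, but about 1,500 when R is one.

7. Run a no-DNA control beside the replacement transformation. Confirm marker loss, sequence the edit, and use complementation to check that any phenotype comes from your edit and not from a secondary mutation.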